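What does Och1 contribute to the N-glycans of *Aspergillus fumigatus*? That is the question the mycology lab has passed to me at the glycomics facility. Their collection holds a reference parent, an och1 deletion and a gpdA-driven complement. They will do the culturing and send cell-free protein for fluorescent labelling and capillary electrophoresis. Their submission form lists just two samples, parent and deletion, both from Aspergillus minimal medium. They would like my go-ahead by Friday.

The most important change to the form is the medium. Wild-type *A. fumigatus* makes no detectable Och1-dependent glycans in minimal medium, so I would expect two matching traces. In Sabouraud broth it makes additional glycans, some larger, which the deletion lacks. Expression is the likely explanation, since a constitutive promoter yields them in minimal medium too.

First, I will ask for all three strains in both media, grown for three days at 37 °C. A litre of Sabouraud takes 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, adjusted to pH 5.6, with no yeast extract. The complement is my positive control, although it may overstate natural amounts.

Second, they should use the same batch for every strain and send uninoculated broth for identical processing. Anything contributed by the broth should then turn up in the blank and the deletion as well.

Third, I will release and label glycans from all the secreted protein. A mobility check on one enzyme would settle nothing if it came out negative.

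Fourth, I will calibrate with Man5GlcNAc2 through Man9GlcNAc2. The dominant peaks should be those cores, mostly bearing one galactofuranose. I need to inspect the other peaks and continue far past Man9.

Fifth, I will accept a peak as Och1-dependent when the parent and complement share it and both the deletion and blank lack it. Calling it an outer chain will take mass spectrometry and mannosidase digestion.

If the complement is the only strain with extras, Och1 is active and we should seek other inducing media. If the three are indistinguishable, we must check expression and consider overlapping enzymes.

My reply will also say that the evidence is limited to one background and two media, without peak quantities. The trigger is unknown and the incubation is not optimised, so their paired cultures will show whether the pattern holds for their strain.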